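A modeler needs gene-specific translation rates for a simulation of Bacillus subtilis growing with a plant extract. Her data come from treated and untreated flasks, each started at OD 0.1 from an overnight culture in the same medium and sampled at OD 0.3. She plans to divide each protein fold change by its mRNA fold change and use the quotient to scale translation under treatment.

Consider where harvested protein originates. A fraction f = starting density/harvest density, here one third, of the biomass is inherited. Stable proteins persist in it, whereas transcripts last only minutes.

Set a protein's level in steadily growing controls to 1, and call its control and treated inoculum levels C and T. Adding old and new material gives fC + (1 − f) in controls. With unchanged translation and a constant mRNA ratio r, treated cells contain fT + (1 − f)r. Hence:

Protein ratio = [fT + (1 − f)r] / [fC + (1 − f)].

A large C thus lowers her quotient without any translational change. C can even exceed T, because untreated overnights may accumulate inducers of the same genes while treated ones destroy the stressor. This can happen with matched media and without a classic stationary-phase signature.

She should measure C and T separately and consider translation adjustments only for unexplained gaps. As f approaches zero, the ratio approaches r, so extensively diluted cultures provide safer parameters and test an explanation whose support remains circumstantial.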